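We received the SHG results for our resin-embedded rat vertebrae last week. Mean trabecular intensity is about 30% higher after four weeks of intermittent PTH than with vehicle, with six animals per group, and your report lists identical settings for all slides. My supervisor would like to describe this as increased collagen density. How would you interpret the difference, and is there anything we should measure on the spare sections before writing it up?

I'd report it as increased SHG intensity, since brightness alone doesn't establish collagen density. PTH adds new, less mineralized bone, whose fibril organization and orientation could explain the difference. It also adds osteoid, whose deep layer can outshine mature bone in thin undecalcified sections, possibly because mineral attenuates the signal.

Before writing up, I'd do these checks in order:

- Remeasure within bone-only masks, comparing animal means, because thicker trabeculae raise any average that includes marrow.
- Compare new surface packets with older cores, using fluorochrome labels if given and Goldner's trichrome for osteoid. An increase confined to new bone suggests a tissue age effect.
- Run polarization-resolved SHG to assess orientation and alignment.
- Map mineralization on the same sections after SHG, by Raman or quantitative backscattered electron imaging. If excluding unmineralized seams removes the difference, osteoid likely explains it.

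A density claim needs independent support, ideally hydroxyproline per volume of bone matrix from unembedded tissue.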